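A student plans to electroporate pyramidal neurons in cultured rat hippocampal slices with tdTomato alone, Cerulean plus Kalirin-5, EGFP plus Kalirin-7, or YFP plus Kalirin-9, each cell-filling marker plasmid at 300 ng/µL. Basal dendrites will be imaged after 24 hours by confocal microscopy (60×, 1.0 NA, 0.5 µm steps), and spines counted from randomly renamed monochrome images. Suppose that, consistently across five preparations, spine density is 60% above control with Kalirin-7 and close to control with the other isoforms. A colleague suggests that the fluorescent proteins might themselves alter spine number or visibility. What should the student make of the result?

I notice that each isoform has its own fluorescent protein, so any marker effect would repeat across all five preparations. Renaming monochrome images hides the colour but does not equalise brightness or resolution. The question is whether those differences could be large enough, and in the right direction.

For visibility alone to give a 60% increase, the tdTomato images would have to miss nearly 40% of the spines detectable with EGFP. Yet tdTomato is very bright and fills spines well. Its longer wavelength worsens resolution by roughly 15%, a few tens of nanometres laterally at this aperture, while spines typically protrude about a micrometre. That might merge a few neighbours or hide a few against the shaft, but I cannot get a loss of two in five from it. YFP is also optically close to EGFP, so a large advantage over red should have lifted the Kalirin-9 count too.

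Could EGFP itself create spines? These markers are soluble fills expressed for only a day, and EGFP, YFP and Cerulean differ by just a handful of residues. I see no plausible reason for one to raise spine number by 60% while the others match the control. Those two groups also argue against tdTomato depressing the baseline, or a second plasmid being responsible.

Cerulean's dimness is the one place where I would allow a modest effect, since missed thin spines could conceal a small Kalirin-5 increase. That has no bearing on Kalirin-7 versus control.

I would conclude that Kalirin-7 overexpression increases basal spine density, consistent with its role as a postsynaptic Rac1 activator, while the other isoforms show no comparable effect under these conditions at 24 hours. A marker swap would be a reasonable confirmation, especially before claiming that Kalirin-5 does nothing at all, but the fluorescent proteins are an unlikely explanation for this result.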